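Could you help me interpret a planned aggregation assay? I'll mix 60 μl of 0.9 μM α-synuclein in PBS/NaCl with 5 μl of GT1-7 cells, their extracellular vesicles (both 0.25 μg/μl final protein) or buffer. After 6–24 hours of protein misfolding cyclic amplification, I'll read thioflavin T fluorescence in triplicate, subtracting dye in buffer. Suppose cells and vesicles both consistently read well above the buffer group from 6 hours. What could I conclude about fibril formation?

The obvious reading is that cells and vesicles both accelerate fibril formation. However, thioflavin T also fluoresces with membranes, nucleic acids and other proteins, and your blank contains none of these. Here that matters, because 0.9 μM α-synuclein is only about 13 μg/ml, against 250 μg/ml of added protein, a roughly twentyfold excess. That material could plausibly supply the whole difference, and sonication may change its signal over time.

Run cells and vesicles without α-synuclein through identical cycling, take time-zero readings, and look for an α-synuclein-dependent rise above those backgrounds, ideally confirmed by electron microscopy. As planned, you could conclude only that fluorescence is higher, with fibril formation still unproven.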